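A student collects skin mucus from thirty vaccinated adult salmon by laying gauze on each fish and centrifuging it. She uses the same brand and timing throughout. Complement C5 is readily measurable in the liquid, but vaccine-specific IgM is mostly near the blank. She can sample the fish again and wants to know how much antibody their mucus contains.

**Does her uniform technique establish that antibody is scarce?**
No. Absorbents remove proteins selectively. Gauze tends to lose IgM while sparing C5, wipes do the opposite, and cotton loses both.

**How can she find out?**
She should split scraped mucus, spin equal portions through filters with each material or none, and assay both proteins. Recovery is 100 × concentration with material / concentration without.

**What should she resample with?**
She should use whichever recovers each protein consistently well, probably wipes for IgM and gauze for C5. Evidence across brands is thin, so her comparison decides.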